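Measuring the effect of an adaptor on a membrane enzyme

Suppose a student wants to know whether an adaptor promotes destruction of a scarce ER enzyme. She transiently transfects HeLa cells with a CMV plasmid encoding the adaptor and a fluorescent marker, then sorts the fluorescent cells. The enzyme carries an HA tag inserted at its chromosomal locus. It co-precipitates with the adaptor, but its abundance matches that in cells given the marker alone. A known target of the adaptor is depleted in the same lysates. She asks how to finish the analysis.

Apparent stability can mislead when a substrate is itself expressed from a strong promoter on a transfected plasmid. The surplus probably overwhelms the cell's ubiquitination and extraction factors, and the substrate then needs a weaker promoter. Here, however, the enzyme is made in small amounts from its own gene. Only the adaptor is under CMV, and loss of the known target shows that the pathway is working. The ordinary comparison is appropriate, and nothing needs recloning.

First, repeat the transfection in independent cultures, using equal total DNA for the adaptor and marker-only conditions. Sort both with the same gate and harvest them at the same time, so that untransfected cells do not dilute any effect.

Second, blot equal amounts of lysate and measure the bands within the detector's linear range. Include the enzyme, the known target and an unrelated protein that the adaptor does not affect.

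Third, calculate the fraction remaining. Divide the enzyme signal with adaptor by the signal without it, then divide by the corresponding ratio for the unrelated protein. Treat the known target in the same way, and report the variation between cultures. A value near one means that abundance is unchanged.

Fourth, measure turnover directly, because a large pool of older protein can conceal the loss of new molecules. Pulse-label the cells, chase in unlabeled medium and immunoprecipitate the enzyme at several times. Express each signal relative to time zero and compare the curves with and without adaptor.

Finally, take the outcome at face value. If the enzyme's curves agree while the known target disappears faster with adaptor, the adaptor binds the enzyme without detectably accelerating its degradation under these conditions. If the enzyme's decay is faster, report that effect along with the adaptor dose used. Binding alone does not commit a protein to destruction.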